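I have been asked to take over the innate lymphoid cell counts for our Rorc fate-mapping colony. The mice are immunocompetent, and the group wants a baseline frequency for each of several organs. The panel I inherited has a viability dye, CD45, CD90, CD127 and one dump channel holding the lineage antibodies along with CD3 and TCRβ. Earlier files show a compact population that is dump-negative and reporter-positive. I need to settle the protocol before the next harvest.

My first question is what else could land in that gate. These mice have αβ T cells, which carry the reporter and greatly outnumber ILCs. They can turn down CD3 and TCRβ together, so the two antibodies can miss the same cell, and a shared dump makes dim cells harder to see. Even slight leakage could supply roughly 40–80% of my events. A compact cluster proves nothing, and both cell types express CD90 and CD127.

The change that matters most is adding CD5, which stays high on activated T cells with little surface receptor. I will work in this order.

1. I will stain for CD3, TCRβ and CD5, with CD5 in its own channel.
2. I will gate live, single, CD45-positive cells that are negative for lineage, CD3 and TCRβ and positive for the reporter.
3. I will plot CD5 within that gate, place the boundary using a fluorescence-minus-one control and each sample's T cells, and keep the negative cells.
4. I will measure the CD5-positive fraction, f, in every organ of every mouse and multiply the apparent frequency by (1 − f). The evidence on its size is thin and does not cover small intestine, so I cannot borrow a value.
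5. I will show the CD5 plots with the counts. The old files can only be described by their markers, with a warning that they may include many T cells.

As a check, I will sort both CD5 fractions and run quantitative PCR for Trac and Trdc beside αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac would support T cell identity without proving receptor rearrangement. The cells I keep should resemble ILCs from RAG-deficient reporter mice, whose gate should lack CD5-positive cells. Finally, the reporter also marks former RORγt expressers, so any claim about current ILC3s will need RORγt staining.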